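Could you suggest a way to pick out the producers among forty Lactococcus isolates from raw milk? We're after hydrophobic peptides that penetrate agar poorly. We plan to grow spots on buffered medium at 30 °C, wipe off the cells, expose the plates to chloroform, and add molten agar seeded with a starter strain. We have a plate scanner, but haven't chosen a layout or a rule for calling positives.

Start from the fact that liquid will run over material that may only be resting on a surface. A change of fluid can dislodge things that seemed settled, and the readout then partly records the handling. Cultured intestinal glands, for instance, can let go of their dish in magnesium-free buffer, probably because their adhesion proteins need magnesium. Washing them away then looks like low hormone output.

In your assay the vulnerable material is the peptide, and if the overlay dislodges it, it remains on the plate. Inhibition could extend too far, making idle isolates look active and true producers look like pouring faults.

Certain Bacteroides peptides appear to travel this way, leaving irregular streaks and isolated patches well away from their origin. Such clearing can be real activity, though its location can't tell you who made it. Check whether yours behave similarly by pouring duplicates from opposite edges: any streaks should change direction with the flow.

Use shared plates only for a shortlist, since no safe spacing is known. Outline each spot before wiping, pour without swirling, and note clearing of any shape, anywhere. Then give each candidate its own plate, including every isolate from an ambiguous one. Call it positive if inhibition returns while producer-free lawns stay whole.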